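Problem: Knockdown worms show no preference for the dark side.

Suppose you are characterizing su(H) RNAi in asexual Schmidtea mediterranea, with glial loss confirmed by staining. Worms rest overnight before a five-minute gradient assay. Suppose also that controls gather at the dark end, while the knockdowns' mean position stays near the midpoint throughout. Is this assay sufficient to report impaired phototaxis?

A mean position near the midpoint arises when worms barely move, or when they travel without favoring either direction. Both are failures of phototaxis, and successful controls show that the gradient works.

A rested assay can mislead when glia-depleted Notch pathway knockdowns perform almost normally, as they ordinarily do. Such worms need retesting after 20 minutes of shaking under direct light, which delays or prevents their arrival while sparing controls. Yours, however, are at chance after a night's rest. Their defect is already in view, leaving nothing for the shaker to uncover.

Analyze the recordings in the usual way. Compare knockdown and control positions directly, retaining every worm that fails to arrive, since separate tests against the midpoint do not establish a group difference. Inspect speed and heading to see whether crawling or orientation is affected. Because su(H) is also expressed outside glia, describe the result as a knockdown phenotype accompanied by glial loss.

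If the direct comparison supports the difference, report impaired phototaxis from the rested assay, with no added challenge.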